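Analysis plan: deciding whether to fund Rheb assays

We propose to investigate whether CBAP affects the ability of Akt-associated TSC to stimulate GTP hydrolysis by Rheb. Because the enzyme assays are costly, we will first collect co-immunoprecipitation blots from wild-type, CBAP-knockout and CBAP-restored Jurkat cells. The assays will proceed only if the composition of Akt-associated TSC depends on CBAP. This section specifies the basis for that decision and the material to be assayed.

Only a minor fraction of cellular TSC is recovered with Akt, and this fraction can change without any visible change in the whole. In Jurkat cells lacking CBAP, pan-Akt precipitates contain more TSC1, whereas TSC1, TSC2 and TBC1D7 precipitates are unaltered. A decision based on subunit baits would wrongly cancel the enzyme work.

We will therefore precipitate total Akt from lysates made with 1% Triton X-100 and 1% deoxycholate, with IgG controls in parallel. From the Akt, TSC2 and TSC1 bands, we will compute TSC1/TSC2 as the primary outcome and TSC2/Akt as the measure of association. The criterion for proceeding is a reproducible shift in TSC1/TSC2, at steady TSC2/Akt, that reverses when CBAP is restored. Proportional loss of both subunits will be classed as reduced binding. A negative subunit pulldown will not count against proceeding.

If the criterion is met, we will measure GAP activity toward Rheb directly on Akt precipitates, each prepared from 5 mg of lysate, with TSC2-knockout cells defining the background.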